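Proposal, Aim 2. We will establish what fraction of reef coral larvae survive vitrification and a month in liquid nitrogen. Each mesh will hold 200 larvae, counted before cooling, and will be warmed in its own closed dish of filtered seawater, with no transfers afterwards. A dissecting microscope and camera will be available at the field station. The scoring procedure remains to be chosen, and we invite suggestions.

Review. Losing larvae during handling would be the usual objection, but the closed dishes and lack of transfers answer it. My concern is that a surviving fraction requires the same unit above and below the line, and a harsh physical treatment intervenes. If originals come apart and the parts remain active, the numerator is in pieces while the denominator is in wholes. Dividing swimmers by 200 would then exaggerate how many larvae the bank can return.

Vitrified coral larvae can apparently yield several normally shaped swimmers from one individual, so the procedure must record size as well as number. I suggest filming each dish 24 hours after warming and counting only directional swimmers that resemble controls in shape. Once the count is complete, photograph an unbiased sample of about 100, and as many untreated larvae matched for batch and developmental age. Place each in up to 1 µl of seawater in a shallow well, flatten the meniscus and include a micrometer image. Convert the outlines to volumes and compare distributions. Report the median volume ratio with every percentage, and reserve the word "survival" for meshes without a downward shift.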